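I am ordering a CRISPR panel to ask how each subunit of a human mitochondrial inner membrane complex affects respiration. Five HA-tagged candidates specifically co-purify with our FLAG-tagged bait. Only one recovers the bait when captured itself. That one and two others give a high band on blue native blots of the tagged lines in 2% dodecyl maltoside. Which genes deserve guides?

Most people would start with the candidate that worked both ways, perhaps adding the two with high bands. That could omit real subunits and include false ones. Reverse pull-downs can fail for true members, and anti-HA can produce a high band without any tag present.

Rerun the native gel with untagged cells, probing for FLAG and HA, and look for tag-dependent signal at the bait's position. Solubilize membranes in 2%, 1%, 0.5%, 0.2%, 0.08% and 0.05% detergent. Your present concentration could have stripped the two missing proteins while leaving the rest assembled. Consider moving their tags only if they stay absent throughout.

Order guides for every candidate that reproducibly travels with the bait, since all five already co-precipitate in one direction. Label any that never do as associated, and analyze them separately.

Labs disagree about how much detergent causes such losses, so rely on your own series. Include a bait knockout too, and use native and denaturing blots to check whether each candidate's band depends on the complex.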